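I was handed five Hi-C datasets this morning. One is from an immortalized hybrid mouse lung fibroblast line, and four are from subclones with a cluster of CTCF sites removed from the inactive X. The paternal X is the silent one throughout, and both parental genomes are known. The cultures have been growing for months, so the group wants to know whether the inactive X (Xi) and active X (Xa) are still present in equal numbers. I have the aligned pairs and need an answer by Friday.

Hi-C pairs arise when pieces of DNA lying close together in a fixed nucleus are ligated. My counts will therefore reflect both how much DNA there is and how readily its contacts are recovered. Pairs within a chromosome, the cis pairs, tend to overcount the Xi. Folding is a plausible reason, though unproven. If I total everything, I could see an excess of a tenth or two and mistake it for a subpopulation with another Xi.

Could I normalize that away? Autosomes won't correct something specific to the X. The unedited line is no safe yardstick either, because these deletions may alter folding and enlarge the bias. I need to base the answer on trans pairs, those linking different chromosomes.

For each library, I'll do the following.

1. I'll deduplicate, require mapping quality of 30 or more at both ends, and keep trans pairs, leaving out any that join the two Xs.
2. I'll tally ends by chromosome and parent, using only the variants on each end. Its partner on another chromosome says nothing about its allele.
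3. I'll inspect paternal/maternal ratios for all autosomes and remove clear outliers, even in the unedited line.
4. I'll compute Xi/Xa = (paternal X / maternal X) / (paternal sum / maternal sum), with sums over the retained autosomes.
5. I'll judge that against the spread of autosomes normalized identically. About 1 means balance, 2 an added Xi, 0.5 an added Xa and 0 a lost Xi. Mixtures will land in between.

Then I'll rerun it with all pairs, cis pairs, and cis pairs at least 20 kb apart. An excess that vanishes in trans points to a contact artifact.

The support for this is narrow, trans counts might respond to compaction or nuclear position, and I can't promise to detect low-level mosaicism. I'll ask for genomic DNA or ChIP input as a cross-check. Telling 1:1 from 2:2 will take a karyotype, and confirming inactivation will take Xist RNA FISH.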